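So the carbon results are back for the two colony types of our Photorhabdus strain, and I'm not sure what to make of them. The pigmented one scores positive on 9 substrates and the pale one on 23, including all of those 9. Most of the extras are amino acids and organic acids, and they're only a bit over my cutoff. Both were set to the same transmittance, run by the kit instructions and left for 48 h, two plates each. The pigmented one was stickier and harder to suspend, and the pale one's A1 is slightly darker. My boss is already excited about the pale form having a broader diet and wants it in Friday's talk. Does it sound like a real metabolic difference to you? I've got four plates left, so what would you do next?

I wouldn't call it a broader diet yet. Marginal extras and a darker A1 most likely mean higher background in the pale form, from carried-over nutrients or reserves. Equal transmittance may also have given unequal cell numbers, since the pigmented form clumps. The kit's IF-0a fluid can also inhibit Photorhabdus, so both counts may be too low. A real difference is plausible, though, because Photorhabdus primary and secondary forms do differ metabolically.

First, subtract each plate's own A1 and see which extras survive in both replicates. Compare the nine shared substrates too, since a stronger signal across all of them suggests inoculum or general activity.

Then I'd use two plates per form, from independent cultures:

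- Beforehand, compare IF-0a with ammonium-free M9 salts in ordinary wells, since strains may differ. Give both dye, mannose and 0.05% Casamino Acids (Photorhabdus may need organic nitrogen). Use the better mix, minus mannose, for both forms.
- Harvest at the same age, wash twice, and rest the cells for an hour or two in carbon-free buffer.
- Disperse gently, let clumps settle, and then match turbidity. Check it with viable counts, which also reveal any colony switching.
- Read at 0, 24, 48 and 72 hours, in case the pigmented form is just slower and to account for its starting color.

Extras that climb well above A1 only in the pale form are worth confirming by growth in defined medium, with and without the substrate. If they vanish or the pigmented form catches up, the diet claim goes.

For Friday, I'd say, "Both forms respire at least nine substrates, and weak additional signals in the pale form are being retested."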